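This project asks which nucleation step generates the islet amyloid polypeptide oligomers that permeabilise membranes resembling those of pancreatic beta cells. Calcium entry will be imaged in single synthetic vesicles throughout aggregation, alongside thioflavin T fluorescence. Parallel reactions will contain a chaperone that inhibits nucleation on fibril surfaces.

Chaperone sensitivity will not determine origin, because a primary population neutralised after formation can vanish while a secondary one merely declines. Suppression beyond the kinetic prediction will prompt testing on preformed aggregates.

We will separate populations by influx per event. A population will be called mainly primary if it rises before fibril mass, becomes scarce with 2% seeds and persists under a chemically unrelated secondary-nucleation inhibitor. It will be called secondary if it rises with fibrils, dominates seeded reactions and declines under that inhibitor. Disagreement leaves origin unresolved. These criteria come from Aβ42, so we will verify both inhibitors against this peptide's fibril curves.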